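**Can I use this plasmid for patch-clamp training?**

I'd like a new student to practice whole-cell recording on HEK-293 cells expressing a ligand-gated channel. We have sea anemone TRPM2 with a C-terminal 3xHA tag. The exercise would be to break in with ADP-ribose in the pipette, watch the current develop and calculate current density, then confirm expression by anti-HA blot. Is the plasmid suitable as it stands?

Yes. Sea anemone TRPM2 with triple HA works for whole-cell ADP-ribose recordings.

There are two nearby cases in which I would answer differently. Human TRPM2 with that C-terminal tag loses almost all its H2O2 response and gives only small ADP-ribose currents, even though it reaches the membrane. For functional work on the human channel, you would use one HA followed directly by a stop and validate it against untagged protein. The anemone channel has its own problem with peroxide: the triple tag gives it a response that it otherwise lacks.

Your student will be applying ADP-ribose to the anemone channel through the pipette, so neither case applies and there is no need to reclone.

Include the usual mock-transfected cells, keep pipette ADP-ribose and calcium constant, and have the student monitor seal quality and series resistance. Replacing bath cations with NMDG helps distinguish inward channel current from leak. Divide peak current by cell capacitance to obtain pA/pF, and go ahead with the plasmid you have.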